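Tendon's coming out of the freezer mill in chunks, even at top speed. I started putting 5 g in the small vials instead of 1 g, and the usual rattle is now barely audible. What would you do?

I'd go back to 1 g per vial. The faint rattle strongly suggests that 5 g leaves the impactor too little room to move, or has frozen into a plug around it. Top speed won't free it, and can weaken the blows by shortening the stroke.

For the next run:

- Cut the tendon into 2 to 3 mm pieces, blot them, and freeze them separately in liquid nitrogen so they don't stick together.
- Load a dry, prechilled vial no more than about a third full, and check that the impactor slides freely. Let any liquid nitrogen boil off before capping, because trapped liquid can burst the vial.
- Precool for 10 to 15 minutes, then use your old program, or try three 2 minute cycles at about 10 per second with 2 minutes of cooling between.

You should hear the sharp rattle return straight away. If it doesn't, stop and check for ice jamming the impactor, then try another vial and impactor. If it rattles well but leaves stringy pieces, top up the nitrogen, cool for longer and add a cycle or two.

The chunks you already have can be split up and reground, provided they've stayed frozen. If you need 5 g per sample, pool five small loads, or use a large vial and its matching impactor if your mill takes them.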